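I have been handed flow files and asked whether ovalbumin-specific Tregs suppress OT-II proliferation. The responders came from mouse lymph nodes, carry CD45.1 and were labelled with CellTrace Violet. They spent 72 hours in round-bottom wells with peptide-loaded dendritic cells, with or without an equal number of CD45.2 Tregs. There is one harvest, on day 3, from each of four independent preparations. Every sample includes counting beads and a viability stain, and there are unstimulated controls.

A dye profile describes only the cells still present where the sample was taken. That matters in a mouse, where divided responders leave the draining node and antigen-specific Tregs appear to delay their departure. A lone day 3 node can then show more cells and more dilution despite suppression, and I would need consecutive days, with spleen and target tissue alongside.

These cells, though, did all their dividing in wells. They had nowhere to go, so each harvest samples the whole surviving population in both conditions. The ordinary endpoint comparison will answer the question.

I will gate live, single CD45.1 responders, locate the undivided peak from the unstimulated control, and convert events to cells per well using the beads. With Nᵢ cells in generation i, I will calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ). Then I will compare conditions within each preparation, treating the four preparations as my replicates. If the Treg wells have fewer responders and a lower index, with similar viability, I will report that the Tregs suppressed proliferation in culture.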